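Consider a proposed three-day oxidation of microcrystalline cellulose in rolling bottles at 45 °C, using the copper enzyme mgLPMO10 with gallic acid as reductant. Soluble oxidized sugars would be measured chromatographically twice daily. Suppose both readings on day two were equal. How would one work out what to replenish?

Product accumulates only while working enzyme and reductant coexist, so losing either gives the same plateau. Replacing both isn't automatically best. On this cellulose at 50 °C with 1 mM ascorbate, stalled mgLPMO10 restarts with enzyme, yields less with enzyme plus ascorbate, and stays stalled with ascorbate alone. Whether these bottles share that penalty needs measuring.

Therefore, give replicate portions buffer, enzyme, reductant or both, at original doses and matched volumes. After 20 hours, filter, measure and calculate:

Gain = product with addition − product with buffer.

If one ingredient's gain is positive and at least equals the combination's, replenish it alone. If the combination leads, replenish both.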